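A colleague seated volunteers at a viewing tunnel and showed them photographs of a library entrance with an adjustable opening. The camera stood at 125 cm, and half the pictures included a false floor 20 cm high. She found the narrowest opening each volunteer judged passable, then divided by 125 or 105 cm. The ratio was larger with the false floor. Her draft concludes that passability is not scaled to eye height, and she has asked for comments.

The conclusion is premature, because 125 and 105 cm describe the camera. Viewers may place their eye level well away from the vanishing point, and it can follow a raised floor upward, cancelling perhaps a quarter to a half of the rise. Subtracting all 20 cm could therefore inflate the ratio even under perfect scaling.

She should bring the volunteers back to the same seat and tunnel and show both scenes with a 90 cm opening. Each person moves a thin horizontal line to their perceived eye level eight times per scene, starting equally often from the top and bottom. Scene order should be random, with a blank screen included to reveal unrelated biases.

Subjective eye height is H = hD/d, where h runs on the vertical screen from that scene's doorway base to the mean setting, D is simulated doorway distance, and d is screen distance. She should divide each critical width by its own H and report both ratios, with confidence intervals on their within-person changes. Evidence for subjective scaling is thin, so her new ratio may also vary.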